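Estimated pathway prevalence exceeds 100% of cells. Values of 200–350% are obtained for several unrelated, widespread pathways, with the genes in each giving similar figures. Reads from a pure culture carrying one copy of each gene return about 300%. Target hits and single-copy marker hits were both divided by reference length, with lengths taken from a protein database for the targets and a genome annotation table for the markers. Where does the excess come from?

The excess almost certainly comes from mismatched length units. Protein databases report amino acids, while genome annotation tables normally report nucleotides. A 900 bp target is therefore divided by about 300 and an equally long marker by 900, inflating the ratio threefold, just as the pure culture shows.

To confirm, look up one marker in both sources. Bacterial RecA, for example, is about 350 amino acids or 1,050 nucleotides. Convert all lengths to the same unit and recalculate, with no need to repeat the searches. The culture should return about 100%, and the samples about 67 to 117%.

Values slightly above 100% can be sampling noise. If a consistent excess remains, check the following:

- Targets and markers may have been searched differently. Use the same aligner, thresholds and treatment of read pairs for both, keeping one best hit per read.
- Related proteins may be attracting false target hits. Add those families as decoys or tighten the thresholds.
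- Some organisms may carry multiple copies, which would raise the samples while leaving the culture at 100%. Taking the median across pathway genes limits this effect.

The ratio strictly measures mean copies per genome, so it equals the fraction of cells only when carriers have one copy. Report it without capping at 100%, and keep the culture as a routine control.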